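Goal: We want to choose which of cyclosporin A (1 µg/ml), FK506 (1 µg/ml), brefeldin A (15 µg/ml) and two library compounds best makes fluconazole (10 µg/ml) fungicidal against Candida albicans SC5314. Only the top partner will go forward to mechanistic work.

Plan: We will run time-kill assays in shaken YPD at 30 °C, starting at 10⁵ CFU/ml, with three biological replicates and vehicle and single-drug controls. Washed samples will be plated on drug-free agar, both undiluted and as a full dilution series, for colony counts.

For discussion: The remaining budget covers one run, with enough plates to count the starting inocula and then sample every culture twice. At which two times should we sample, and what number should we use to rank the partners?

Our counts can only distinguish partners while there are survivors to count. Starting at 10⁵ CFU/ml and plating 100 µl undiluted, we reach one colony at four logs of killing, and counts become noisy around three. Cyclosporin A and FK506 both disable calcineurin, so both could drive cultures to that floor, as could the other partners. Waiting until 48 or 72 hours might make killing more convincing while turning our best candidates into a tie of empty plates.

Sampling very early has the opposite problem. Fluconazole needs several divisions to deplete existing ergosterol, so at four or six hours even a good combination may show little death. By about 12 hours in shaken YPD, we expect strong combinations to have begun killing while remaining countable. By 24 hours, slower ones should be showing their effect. But does a low count at 24 hours mean that the culture will stay down? Three logs of killing still leaves 100 cells per ml in rich medium. Fluconazole alone permits slow growth, so those survivors could repopulate the flask if they adapt or the partner decays. With only one compound going forward, choosing one whose effect wears off would be worse than a tie between two that last. Recovery from so few cells could take days and might barely show at 48 hours.

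We should therefore sample at 24 and 72 hours and rank by the mean log10 fall in CFU/ml from the measured inoculum to 72 hours, calling three logs fungicidal. Using the inoculum as the reference avoids rewarding mere growth arrest. We will plate even cultures that look clear, keeping the full dilution series so that any regrowth is countable. If several partners end below detection, we will report them as tied on lasting killing and take forward the one among them that killed most by 24 hours.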